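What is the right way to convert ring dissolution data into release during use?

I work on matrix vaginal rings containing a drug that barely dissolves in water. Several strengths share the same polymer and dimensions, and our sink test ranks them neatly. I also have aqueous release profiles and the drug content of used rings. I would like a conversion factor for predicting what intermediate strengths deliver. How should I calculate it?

You need one factor per strength. A sink medium keeps accepting drug, whereas the 0.5–0.75 mL of vaginal fluid may saturate even while tissue absorbs from it. Above a threshold loading, delivery then levels off although the sink curves keep separating. A shared factor would wrongly carry that separation into your predictions.

Suspect this if the aqueous profiles coincide. Confirm it by checking that at least two strengths lost about the same mass during wear, much less than under sink conditions, while retaining most of their drug.

Describe each sink profile as P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), with burst P0, fast pool A and B = loading − P0 − A. Hold those amounts fixed, substitute α/(1 + γ) and β/(1 + γ), and solve for the γ that reproduces that strength's mean loss at removal. Fit γ against loading, and use it to slow an intermediate strength's sink profile. Never extrapolate.

The saturation explanation is inferred from one product, so withhold a middle strength and see whether you can predict it.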